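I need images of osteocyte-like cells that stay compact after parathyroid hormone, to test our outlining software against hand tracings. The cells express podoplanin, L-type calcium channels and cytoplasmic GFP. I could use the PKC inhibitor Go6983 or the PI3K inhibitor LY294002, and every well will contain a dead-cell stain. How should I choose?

Dying cells rounding up would be the usual concern, but your stain lets you exclude the dead ones.

You are also suppressing a response with drugs that have more than one action, which misleads when the outcome is credited to the advertised target. These two both reportedly affect L-type channels, so lost elongation can falsely implicate PKC and PI3K together. Assigning either would take unrelated inhibitors, activators and channel blockers.

Your comparison, though, is between two outlines of the same cell. The channels may well be affected, but that cannot change whether software and hand agree.

Simply try 10 µM Go6983 and 25 µM LY294002 separately, beside hormone with matched vehicle. Pick whichever gives compact, living cells more consistently, label the images by treatment, and start tracing.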